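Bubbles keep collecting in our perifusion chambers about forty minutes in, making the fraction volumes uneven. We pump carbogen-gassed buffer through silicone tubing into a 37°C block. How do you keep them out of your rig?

The likeliest cause is gas leaving solution as the buffer warms. Keep the reservoir at 38 to 39°C and gas it there for 20 to 30 minutes before starting. Then fit a small bubble trap just before the chambers, downstream of any heating. Avoid vacuum degassing, which removes the oxygen and CO2 you need.

If bubbles persist, look for where they first appear. Any upstream of the pump suggest a loose fitting or an intake too close to the gas stone. Replace long silicone runs with PharMed or PEEK, since silicone is very gas permeable, and run the chambers bottom to top with the outlet slightly raised for back pressure.

Test for an hour without tissue, collecting into preweighed tubes. Weighing real fractions also lets you calculate secretion per minute despite uneven volumes.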